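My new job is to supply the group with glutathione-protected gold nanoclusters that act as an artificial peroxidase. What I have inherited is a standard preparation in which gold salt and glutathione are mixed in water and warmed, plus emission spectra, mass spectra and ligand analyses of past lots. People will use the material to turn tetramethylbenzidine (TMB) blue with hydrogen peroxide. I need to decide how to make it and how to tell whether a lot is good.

What the group needs is a fast reaction, and none of these records measures that. The inherited preparation is meant for luminescence and runs at its own pH of about 2. Growth near pH 10 should make the clusters around 30 times as active while leaving mass and ligand content much the same. I could therefore match every old record and still forfeit most of the activity.

I will use 2 mM HAuCl₄ and 3 mM reduced glutathione, add seven moles of NaOH per mole of gold, and make sure the pH is about 10 before the heat goes on. After 24 hours of stirring at 70 °C, I will exchange into phosphate-buffered saline on 10 kDa filters.

I must choose the assay pH separately, because the color reaction wants acid. Each lot gets judged by its initial slope at 652 nm, less the blank, in TMB with 1 M peroxide near pH 3.

This rests on little evidence, so I will include a small base-free lot at matched gold concentration. If the two are close, I will recheck the growth pH and vary the NaOH dose.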